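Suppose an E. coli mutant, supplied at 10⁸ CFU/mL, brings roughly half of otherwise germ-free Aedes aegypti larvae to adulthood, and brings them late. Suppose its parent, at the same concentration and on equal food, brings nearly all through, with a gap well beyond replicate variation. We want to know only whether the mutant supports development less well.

Adult yield depends on strain and starting dose together. A heavy dose can erase a difference between strains, as it does for β-oxidation knockouts, so equal yields there would call for a low-dose test before dismissing a pathway.

Here, however, the yields differ. Dose and food are matched, so the gap belongs to the strain, and the heavy inoculum has evidently left it visible. Whether growth, colonization or metabolism causes it is a separate question. Accept the comparison and report a defect at this dose, without adding a low-dose test.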